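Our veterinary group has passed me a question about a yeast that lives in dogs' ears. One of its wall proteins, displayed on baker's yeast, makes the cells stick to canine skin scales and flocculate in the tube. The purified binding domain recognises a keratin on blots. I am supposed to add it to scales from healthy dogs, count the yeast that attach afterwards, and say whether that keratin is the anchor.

The flocculation changes my plan. If this protein grips copies of itself, a layer of its domain could hide the keratin and still collect yeast, even with no zinc added. I might count just as many cells and discard the right ligand.

My first job is therefore to find another adhesin that occupies the same part of the keratin without sticking to itself. That will be the deciding treatment, with the yeast domain, a nonbinding relative and buffer for comparison.

I will split samples from at least three dogs four ways, apply 6 µM protein for 40 minutes at room temperature, wash, and allow an hour for attachment. Empty-vector yeast will define the background. On ten or more scales per treatment, scored blind, I want both the total and the share in clumps. Each dog's relative adherence is 100 × treated mean / buffer mean.

If the second adhesin inhibits and the nonbinder does not, shared ligands are likely, whatever the yeast domain does. I am borrowing a tentative idea from bacteria, so I should check whether immobilised domain captures only the displaying yeast.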